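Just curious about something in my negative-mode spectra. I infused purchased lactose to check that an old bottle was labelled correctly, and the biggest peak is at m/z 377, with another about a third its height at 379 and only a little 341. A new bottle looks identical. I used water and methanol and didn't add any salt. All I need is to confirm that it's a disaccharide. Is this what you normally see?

Yes, that's normal for lactose in negative-mode electrospray. The peaks at m/z 377 and 379 are its chloride adducts, 342 plus 35 and 342 plus 37, and the three-to-one ratio is the natural abundance of the two chlorine isotopes. The small 341 peak is deprotonated lactose.

You don't need to add salt to see this. Neutral sugars give up a proton reluctantly but bind chloride well, so traces from glassware, solvents or the infusion line are enough for the adduct to dominate.

Together, those peaks give a neutral mass of 342, as expected for a disaccharide of two hexoses, and the match with the new bottle backs that up. If the label says monohydrate, with a molecular weight of 360, you should still get these same ions because the water of crystallization separates on dissolving. Mass alone won't distinguish lactose from maltose or sucrose, but for confirming a disaccharide, you already have what you need.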